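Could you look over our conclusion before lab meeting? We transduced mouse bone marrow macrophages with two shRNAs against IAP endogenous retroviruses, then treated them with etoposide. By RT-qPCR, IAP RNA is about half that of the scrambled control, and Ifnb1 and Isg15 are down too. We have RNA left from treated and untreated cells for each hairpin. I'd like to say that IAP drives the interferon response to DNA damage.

Most people would first search for off-target matches, but a clean search cannot establish specificity. Losing IAP RNA might weaken interferon or NF-κB signaling and so quiet unrelated retroviral promoters. That mechanism is unproven, so test your leftover RNA. Measure about five other expressed families, including distant ones, for each hairpin and condition. Use primers that cannot amplify IAP, include no-reverse-transcriptase controls, and calculate 2^(−ΔΔCt) against scrambled. If others fall, report that targeting IAP lowered several families and the response. Call a family spared only if its confidence interval excludes a meaningful drop.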